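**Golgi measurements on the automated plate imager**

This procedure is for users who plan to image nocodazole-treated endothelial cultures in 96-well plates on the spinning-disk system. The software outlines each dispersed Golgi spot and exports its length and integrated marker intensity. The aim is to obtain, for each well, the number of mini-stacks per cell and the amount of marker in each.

1. Label exports "per object." Endothelial mini-stacks can be paired after nocodazole, so equating objects with stacks lowers the count and inflates the amount in each.
2. Use no preset correction. The true paired fraction is unknown and labs report differing results, so our cultures need their own check.
3. For per-stack values, plot unbinned length against intensity, and image beads, because blur lengthens objects. A second cluster at roughly twice the length and signal suggests pairs.
4. Examine a subset by super-resolution or electron microscopy, since large singles can resemble pairs. One narrow cluster of confirmed singles needs no correction. For a broad continuum, stay with objects or count resolved stacks.
5. With pairs confirmed, try n = max(1, round(L/l)) for each object of length L. Calibrate the single-stack length l, starting near 0.6 μm. Divide each cell's total object signal by its summed n.
6. Because this count's accuracy is not established, vary l and the threshold, and compare with single-sized objects alone. Report the estimate with its range and your measured pair fraction.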